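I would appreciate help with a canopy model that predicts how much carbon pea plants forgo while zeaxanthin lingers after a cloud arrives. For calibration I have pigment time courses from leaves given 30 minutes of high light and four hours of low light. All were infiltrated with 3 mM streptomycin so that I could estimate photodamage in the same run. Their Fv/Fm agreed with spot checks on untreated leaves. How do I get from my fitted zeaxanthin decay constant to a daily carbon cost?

Your decay comes from epoxidation in leaves whose photosystem II repair was blocked. Streptomycin can slow this reaction, seemingly indirectly, even though the enzyme is nuclear-encoded and Fv/Fm agrees with controls. Your constant could therefore inflate the carbon cost.

Recalibrate first. Repeat the exposure with paired water and streptomycin leaves, collecting pigments over four hours at 10–20 µmol photons m⁻² s⁻¹. Fit the fall in 100 × (zeaxanthin + 0.5 × antheraxanthin)/(violaxanthin + antheraxanthin + zeaxanthin), and give the model the water constant. The size of this bias is poorly established, so run the streptomycin constant too and see how far the daily total moves.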